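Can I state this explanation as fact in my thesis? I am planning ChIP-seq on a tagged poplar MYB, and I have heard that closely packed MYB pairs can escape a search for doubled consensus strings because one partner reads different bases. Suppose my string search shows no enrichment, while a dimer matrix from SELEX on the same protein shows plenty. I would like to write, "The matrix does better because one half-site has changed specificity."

One half of an everted (outward-facing) MYB site with a 0–1 bp gap really can favor bases quite unlike the monomer's, and paired consensus strings then miss it. You can say that flatly for Arabidopsis AtMYB2 in vitro. Some relatives also have altered halves, but most lack these particular tight sites, so for poplar chromatin it is a reason to check.

Your sentence claims more than your comparison would show. A learned matrix also tolerates mismatches and is specific to your protein, and those differences may account for part of its lead.

First see whether either half of the matrix departs from the monomer motif. Scan real and shuffled peaks at p = 0.00001 and take the ratio of hits. Then swap the informative bases in the unusual half and scan again. A severalfold drop supports a role for that half, whereas little change means the ordinary half may be carrying the signal. Confirm pairing with a gel-shift titration on intact, mutated-half and single-site probes.

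Even with that support, don't credit the whole advantage to one cause. Write that the matrix captures an altered half which the strings omit, and that mismatch tolerance and protein specificity may also contribute.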